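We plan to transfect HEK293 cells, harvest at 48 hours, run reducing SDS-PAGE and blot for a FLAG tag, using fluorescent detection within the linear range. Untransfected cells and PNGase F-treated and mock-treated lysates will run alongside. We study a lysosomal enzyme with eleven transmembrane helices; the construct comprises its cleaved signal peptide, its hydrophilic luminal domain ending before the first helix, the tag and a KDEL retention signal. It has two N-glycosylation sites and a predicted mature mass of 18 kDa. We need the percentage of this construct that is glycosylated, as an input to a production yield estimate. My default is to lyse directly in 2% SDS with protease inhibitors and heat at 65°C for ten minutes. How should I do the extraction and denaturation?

The blot will register FLAG signal at each mobility, so I need the glycosylated and unglycosylated forms to be recovered equally and told apart.

Eleven transmembrane helices would make me worry about aggregation on heating, but this construct ends before the first helix and loses its signal peptide. I expect a small soluble protein in the ER lumen. Direct lysis in 2% SDS opens the ER and should also recover misfolded, unglycosylated material that a mild detergent could leave in a pellet. With the reducing step, 65°C for ten minutes should be ample, and rapid denaturation limits degradation after lysis.

Could a glycosylated population be missing? Secretion would remove it from the lysate, but KDEL should keep most of the protein inside, and that retained material is what this construct is designed to produce. The tag is C-terminal to the domain, so signal cleavage will not remove it, and denaturation should expose it similarly in each form.

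Could something else mimic glycosylation? Each glycan adds roughly 2 to 3 kDa, so I expect resolvable bands near 18, 20 to 21 and 22 to 24 kDa. An uncleaved signal peptide could resemble one glycan, but that band would not shift with PNGase F. The mock digest covers changes during incubation, and untransfected cells identify background bands.

Those assignments do depend on the digest working. PNGase F is inactivated by SDS at this concentration, which could make a glycosylated band look resistant. That affects only the aliquots being digested and gives me no reason to alter the extraction.

I would lyse directly in 2% SDS with protease inhibitors and heat at 65°C for ten minutes as planned, diluting the PNGase F and mock aliquots to about 0.2% SDS with 1% NP-40 before digestion. The percentage is then the PNGase-sensitive signal divided by total construct signal in the undigested lane.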